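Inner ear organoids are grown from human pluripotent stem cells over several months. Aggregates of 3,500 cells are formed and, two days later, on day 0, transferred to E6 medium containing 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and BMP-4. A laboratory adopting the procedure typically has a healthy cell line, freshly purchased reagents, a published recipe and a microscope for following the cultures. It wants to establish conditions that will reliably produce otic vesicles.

Early images of these cultures record the tissue's response to BMP-4: each aggregate develops an outer epithelium, which is thinner when the signal is stronger. This layer is a better guide than a published concentration. Although one lot usually works at the same dose across healthy lines, another preparation can reportedly require sixteen times as much, 20 ng/mL instead of 1.25.

To calibrate a preparation, apply 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL on day 0. Photograph about ten aggregates per dose in brightfield on day 3, before increasing density can hide the layer. Measure its thickness at three positions, then average within each aggregate and within each dose. Select the dose whose mean lies nearest 36 µm. The standard deviation under suitable conditions is about 6 µm, making 30 to 42 µm a working band, though not a validated cutoff.

Experience differs among laboratories, so verify the selection around day 21 by staining for vesicles expressing CDH1, TFAP2A, SOX10, SOX2 and SIX1.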